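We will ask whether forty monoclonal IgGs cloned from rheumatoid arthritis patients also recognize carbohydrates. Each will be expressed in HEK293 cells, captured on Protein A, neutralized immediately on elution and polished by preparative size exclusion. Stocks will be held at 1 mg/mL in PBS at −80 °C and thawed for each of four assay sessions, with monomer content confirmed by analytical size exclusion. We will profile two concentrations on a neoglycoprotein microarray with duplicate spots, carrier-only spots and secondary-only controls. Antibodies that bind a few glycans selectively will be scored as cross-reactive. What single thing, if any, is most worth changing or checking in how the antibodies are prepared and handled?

Your readout is sensitive to small amounts of altered antibody, because densely displayed glycans can turn very weak binding into a strong signal when the binder is multivalent. What matters is whether any step could create such material after your last chance to remove it.

Protein A elution exposes the IgGs to acid, but immediate neutralization limits the damage, and preparative size exclusion removes the resulting aggregates. Those two columns should also remove most host lectins. Binding to the carrier or by the detection reagent is covered by your controls.

Freezing comes after all that purification. As PBS freezes, dibasic sodium phosphate crystallizes and the remaining liquid can fall to around pH 4, while the antibody is concentrated and exposed to ice surfaces without a cryoprotectant. If the same stocks are thawed for each session, this happens up to four times. Among forty different antibodies, some could well respond by partly unfolding or forming oligomers.

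Analytical size exclusion would catch substantial aggregation, but it can miss a fraction of a percent, large particles retained by the column, and altered monomers. A trace of multivalent material could dominate the array signal. It need not look generally sticky, either, since it could favor a few charged or hydrophobic glycans, or amplify an otherwise negligible preference. That would pass your selectivity rule, reproduce across duplicate spots, increase with concentration and leave the carrier spots blank. I cannot say how many clones would be affected, but you would score them as real hits.

The risk most worth removing is therefore false glycan reactivity caused by freezing and thawing in PBS. Keep the polished antibodies sterile at 4 °C and run the four sessions within a few weeks. If the schedule forces you to freeze them, use single-use aliquots with a cryoprotectant, and accept a hit only after it reproduces with freshly polished antibody that has never been frozen.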